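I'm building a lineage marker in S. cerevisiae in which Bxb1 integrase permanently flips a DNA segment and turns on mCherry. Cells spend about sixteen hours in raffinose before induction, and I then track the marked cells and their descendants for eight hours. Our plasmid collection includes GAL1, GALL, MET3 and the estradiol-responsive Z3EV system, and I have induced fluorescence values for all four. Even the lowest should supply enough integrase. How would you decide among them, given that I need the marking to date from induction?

**Accepted answer:** Use a single integrated copy of full-length GAL1, and confirm the choice by measuring uninduced expression in your raffinose medium. Your induced values cannot settle this, because unwanted flips come from what the promoter does during those sixteen hours.

In particular, don't pick GALL for being feeble. It tops out near 2% of GAL1 and still has more basal activity in raffinose. Its truncation removes one of two neighbouring Gal4 sites that Gal80 needs for complete inhibition, which is the likely reason. It looks fine in glucose because Mig1 supplies extra repression, so it suits low-expression jobs where glucose is the off condition.

From leakiest to tightest, expect Z3EV, GALL, MET3 and GAL1, with the GAL promoters in raffinose. That order describes fluorescence and may differ in your strain, so check it:

1. Put each candidate in front of one fluorescent protein with no degron, and verify single-copy integration. Rapid turnover would hide the low expression you're looking for, and extra copies would distort the comparison.
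2. Read steady-state fluorescence in all your preinduction media, including methionine to repress MET3. For each medium, grow a strain lacking the reporter and subtract its signal.
3. Calculate leak as corrected off signal over corrected, fully induced GAL1 signal. Cross-calibrate if you have to mix reporters.
4. Image single cells with a destabilized reporter as you induce and shut off. Take the least leaky candidate that responds quickly, strongly and evenly enough. If GAL1 delivers more integrase than you want, try a short pulse or destabilize the enzyme.

None of this gives you a flipping rate, and a rare burst of integrase marks a lineage forever. Propagate the finished strain on glucose, then count mCherry-positive cells at the end of raffinose growth and in an uninduced control eight hours later. If the background would confuse your lineages, reduce the raffinose time or make integrase activity depend on a second signal.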